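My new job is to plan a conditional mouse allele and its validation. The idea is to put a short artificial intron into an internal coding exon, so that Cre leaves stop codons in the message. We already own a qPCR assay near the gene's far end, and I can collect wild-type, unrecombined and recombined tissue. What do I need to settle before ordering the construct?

The insertion site comes first. The cassette's donor can bypass the remaining exon sequence and join the following exon, even when prediction software flags nothing. In an allele prone to this, a minority of messages lack that sequence before Cre, and essentially none keep it afterwards. I want its loss to shift the frame and bring an early stop.

Our existing assay would count the shortened messages, so I need another across the host exon's junction with the following exon. I'll express both as 100 × 2^(−ΔΔCt), relative to a reference gene and wild type. Results elsewhere vary between groups, so I'll also amplify from the preceding exon to two later exons in all three tissues and sequence whatever appears.

If splicing and junction levels are normal before Cre, with only retention afterwards, I'll proceed normally. If skipping appears only after Cre, the frameshift ought to disable the product, and I'll check the protein. If it appears beforehand too, I'll phenotype with wild-type as well as Cre-negative controls, or move the cassette.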